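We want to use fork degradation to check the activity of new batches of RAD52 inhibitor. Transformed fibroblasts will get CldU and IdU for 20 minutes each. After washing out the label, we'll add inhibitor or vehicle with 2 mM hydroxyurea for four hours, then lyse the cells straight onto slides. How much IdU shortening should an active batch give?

The obvious concern is that the inhibitor might slow synthesis, but your labelling ends before it goes in. I'm more concerned that you are measuring loss with a marker present in duplicate. If either copy is enough to give the signal, removing one changes nothing you score.

Here the copies are the two nascent strands in a reversed fork's arm. With RAD52 inhibited, MRE11 appears to remove only one, and its partner still stains from end to end. You may therefore see no shortening and discard a good batch.

To reveal the degradation, borrow the S1 nuclease step from gap assays. Permeabilise the attached cells for 5–10 minutes in buffer containing 0.5% Triton X-100, wash, and give 20 U/mL S1 at pH 4.6, or buffer alone, for 30 minutes at 37°C before spreading. The evidence comes from one line, so establish the effect size with a trusted batch. An active one should give shorter tracts than digested vehicle controls, with rescue by 50 µM mirin.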